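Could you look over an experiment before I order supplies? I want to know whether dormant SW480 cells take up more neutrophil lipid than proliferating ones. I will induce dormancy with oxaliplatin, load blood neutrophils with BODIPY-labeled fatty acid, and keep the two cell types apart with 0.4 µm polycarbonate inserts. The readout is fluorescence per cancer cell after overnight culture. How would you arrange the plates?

Keep the inserts, but give both recipient populations unfiltered neutrophil-conditioned medium too. Oxaliplatin-induced dormant colorectal cancer cells can pick up label from that medium despite showing none across 0.4 µm pores. With inserts alone, you could miss uptake in the very population you care about. The evidence is only qualitative and does not cover proliferating recipients, so test both formats on both populations.

**Prepare one donor batch.** Label the neutrophils, wash them and keep the last wash. Incubate them in fresh medium, then remove the cells with a gentle spin. Measure viability at collection, since neutrophils die quickly and their fragments may carry dye.

**Divide the medium.** Keep one portion as it is and put the other through 0.4 µm polycarbonate, matching your inserts.

**Treat both populations alike.** Using the same volumes and times, give each the unfiltered medium, filtered medium, last wash, unfiltered probe-only medium and filtered probe-only medium. Include unstained wells for each population's background. Alongside these, run the 0.4 µm inserts and a larger pore size, watching for neutrophils that migrate through.

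**Read the controls first.** Fluorescence from the wash means you must correct carryover before continuing, although a dark wash cannot rule out later leakage. If the probe-only signal falls after filtration, the dye may be aggregating or sticking to the membrane. If filtration changes nothing, investigate the dose and timing of insert exposure. If just the donor medium loses signal, its label is on something the membrane holds back. It is tempting to call that microvesicles, but droplets, debris or adsorbed lipid would fit too.

**Verify independently.** Repeat with isotope-labeled fatty acid whichever result you get, because the conditioned medium might be giving a false positive.

Compare dormant and proliferating cells within a format where the isotope confirms transfer, and do not score either as unable to take up lipid from a dark insert well alone.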